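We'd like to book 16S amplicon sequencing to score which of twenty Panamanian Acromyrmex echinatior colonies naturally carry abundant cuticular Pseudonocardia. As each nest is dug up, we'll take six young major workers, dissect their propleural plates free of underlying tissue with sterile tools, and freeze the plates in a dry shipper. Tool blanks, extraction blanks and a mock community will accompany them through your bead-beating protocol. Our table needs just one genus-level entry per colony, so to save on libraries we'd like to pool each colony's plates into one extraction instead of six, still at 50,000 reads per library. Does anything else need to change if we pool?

Pooling gives up the ability to see variation among nestmates, so one heavily coated worker could dominate a colony's profile. That would matter for estimating the fraction of workers carrying Pseudonocardia, but the table needs one entry per colony. The workers are also matched for caste and age, and young majors are the ones in which the cuticular coat is best developed. Six of them should represent a colony reasonably well, with little chance of a false negative from sampling only old ants that have lost their cover.

The signal could in principle be swamped by other DNA, particularly from internal symbionts such as Wolbachia. Dissecting the plates free of underlying tissue removes most of that source and concentrates the sample on the place where Pseudonocardia grows. Freezing at excavation rules out shifts during laboratory rearing. Reagent contamination is a risk with such small pieces of cuticle, but pooling puts about six times as much material against the same extraction background, and the tool and extraction blanks will show what remains.

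Actinobacteria can be hard to lyse, which bead beating addresses, and the mock community gives a view of gross processing bias. Depth is ample, since a genus making up just one percent of a pool would still yield about 500 of the 50,000 reads. Those reads measure its share of the community rather than cells per ant, but that is equally true of individual libraries, and on matched, dissected plates it is a sensible basis for separating abundant carriage from trace detection. The poor strain resolution of short 16S amplicons has no bearing on a genus-level entry.

Pool each colony's plates into one extraction and book the twenty libraries with the controls you have listed. Nothing else needs to change.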